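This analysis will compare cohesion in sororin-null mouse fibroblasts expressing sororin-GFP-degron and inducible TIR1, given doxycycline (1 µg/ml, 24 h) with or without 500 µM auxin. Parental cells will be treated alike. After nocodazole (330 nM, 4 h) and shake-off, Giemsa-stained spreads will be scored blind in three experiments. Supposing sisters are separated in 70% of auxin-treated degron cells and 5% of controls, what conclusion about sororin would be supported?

The key comparison is between degron cells given doxycycline alone and the same cells given doxycycline plus auxin. Both express TIR1 and undergo the same arrest and spreading. A 5% background shows that tagged sororin supports cohesion adequately, and that neither auxin-independent degradation nor handling separates many sisters.

One concern is that degradation may leave some sororin behind. Residual protein would preserve cohesion, however, so it would make the observed defect smaller than that of complete loss. This would matter greatly if the result were negative, but it cannot create a rise from 5% to 70%. It only limits interpretation of the remaining 30%, which could reflect incomplete depletion or poor TIR1 induction and should not be taken as evidence of sororin-independent cohesion.

Another possibility is that 500 µM auxin, or the mitotic arrest, separates sisters by itself. Either would have to affect most mitotic cells to explain the result, whereas auxin-treated parental cells, taken here to be among the 5% controls, show no such effect. Cells that lose cohesion can arrest before nocodazole is added and so be overrepresented in the shake-off. That may shift the exact percentage, but the enrichment itself depends on there being a real defect.

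The result would therefore support the conclusion that sororin is required for normal sister chromatid cohesion in these mouse fibroblasts, as assessed in prometaphase, and that its depletion causes premature separation in most mitotic cells scored. Because depletion is not confined to one stage of the cycle, the experiment does not say whether sororin is needed to establish cohesion during replication, to maintain it afterwards, or both.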